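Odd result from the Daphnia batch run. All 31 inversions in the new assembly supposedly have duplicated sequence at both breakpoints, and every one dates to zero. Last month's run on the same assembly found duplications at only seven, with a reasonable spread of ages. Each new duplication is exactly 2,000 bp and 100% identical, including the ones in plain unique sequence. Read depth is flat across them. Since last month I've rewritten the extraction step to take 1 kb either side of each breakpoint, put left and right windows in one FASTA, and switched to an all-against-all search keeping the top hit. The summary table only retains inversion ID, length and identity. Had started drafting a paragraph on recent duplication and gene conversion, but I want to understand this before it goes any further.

Almost certainly each window is matching itself. Taking 1 kb either side gives 2,000 bp, and the top hit in an all-against-all search is the self-hit, at 100% identity and hence age zero. The summary table hides this by dropping the sequence names.

Check a few lines of raw output for identical query and subject IDs. Then give each window a unique name and search each left window against only its own right partner, on both strands. Keep both IDs, coordinates and strand in the table, and check that the paired windows don't overlap.

Last month's seven should reappear. If any are missing or reach a window edge, widen the windows to 5 or 10 kb. Shelve the gene conversion paragraph, since this run provides no evidence for it.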